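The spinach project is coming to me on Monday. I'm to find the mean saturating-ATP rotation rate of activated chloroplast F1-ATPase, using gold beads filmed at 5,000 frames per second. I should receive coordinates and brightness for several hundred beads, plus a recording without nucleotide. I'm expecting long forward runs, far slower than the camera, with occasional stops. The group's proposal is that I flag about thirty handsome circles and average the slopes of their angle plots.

My concern is whether thirty attractive beads can stand for the population. In wild-type yeast F1 with 60 nm gold, that procedure gives a maximum speed about 20% lower than using power spectra to select and measure. I can't assume that figure for spinach, but a similar effect would make our enzyme look sluggish. The same files will let me find out.

1. I'll flag my circles first, before seeing any speeds.
2. Returning to the full set, I'll remove pairs by brightness or orbit radius, along with tracks that leap between beads. Blobs stay, since they can be rotors. I won't time their angles, because noisy center crossings lose turns.
3. For each track I'll compute the two-sided power spectrum of x + iy, with F for forward power and R for reverse.
4. My directionality score will be sum(F − R)/sum(F + R), running from the lower of 10 Hz and 5% of typical speed up to 2,500 Hz.
5. Where a bead stops, I'll use its longest stretch above a third of its maximum speed.
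6. I'll fit a Gaussian to F − R and read revolutions per second from its center. To qualify, a bead needs scores of at least 0.15 overall and 0.2 while spinning, and a Gaussian area at least 80% of that under F − R.
7. I'll count backward and nucleotide-free detections, tightening the score limits if necessary.
8. I'll compare angle and spectral speeds on my flagged beads, leaving out any with more than 2% of points closer to the center than a third of the radius. A mismatch sends me to center crossings, pauses and frame rate.
9. I'll compare the flagged beads with all other rotors, using spectral speeds for both. Yeast molecules vary by about 15%, but I'll use our own scatter to judge how many beads resolve a 20% gap.

If neither comparison shows a difference, I'll deliver the circle average. If my flagged beads are slower, I'll deliver the spectral population mean.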